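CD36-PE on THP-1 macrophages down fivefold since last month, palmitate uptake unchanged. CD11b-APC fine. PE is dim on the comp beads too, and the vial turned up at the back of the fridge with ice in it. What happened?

The antibody almost certainly froze, which damages PE. Dim comp beads put the fault outside the cells, and normal CD11b and palmitate uptake fit with that.

Replace the vial, since adding more won't reliably rescue it. Titrate the new one, then run old and new side by side on beads and cells, with fresh compensation. If both are dim on beads, check the PE laser, filter and voltage, because APC uses a different laser. If the beads recover but the cells don't, look at passage number and differentiation.

Exclude the CD36 measurements since the last good run rather than rescaling them. The uptake data should stand. Keep the replacement in a dark box away from the back wall, and check any PE or APC conjugates stored beside the old one.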